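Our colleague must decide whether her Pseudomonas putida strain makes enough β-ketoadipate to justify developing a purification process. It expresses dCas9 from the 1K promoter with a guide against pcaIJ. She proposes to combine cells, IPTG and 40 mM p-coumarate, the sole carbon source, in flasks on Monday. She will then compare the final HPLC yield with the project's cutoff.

A final yield records how cells divided their carbon between growth and product, and in this strain that division depends on induction time. Adding IPTG at setup favors biomass and gives less β-ketoadipate than adding it in early exponential phase, so her plan could reject a useful strain. She should inoculate without it, wait for OD600 to move from 0.10 to about 0.12, and then add 0.25 mM. Once the p-coumarate is used up, she should measure the yield and base the purification decision on that value.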